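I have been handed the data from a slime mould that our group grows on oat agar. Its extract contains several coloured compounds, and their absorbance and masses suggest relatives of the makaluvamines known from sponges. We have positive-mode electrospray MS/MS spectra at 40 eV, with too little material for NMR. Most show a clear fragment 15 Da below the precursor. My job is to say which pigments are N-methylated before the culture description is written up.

These pigments probably share the pyrroloiminoquinone core, which can shed •CH₃ and CH₄ without carrying any methyl group. Methyl-free makaluvamine I does so, apparently by rearranging. Coming from a slime mould will not change that, so those 15 Da gaps cannot settle my question.

What I need is an extra CH₂ that stays with the core. After checking mass bias on a known compound, I will look for HCN and CH₃NO losses to support the unbranched makaluvamine class. Then I will compare each pigment with its unmethylated parent. The precursor and the core fragments should both be 14.0157 Da heavier, with the protonated core moving from 188.0818 to 202.0975. I must also consider whether O-methyl, S-methyl or a side-chain remnant explains that carbon.

Where formula and fragments agree, or a reference spectrum matches, I will write "putative N-methyl" or "putatively unmethylated". The rest stay unassigned. This approach has not been validated, so I should borrow makaluvamines I and A and confirm that it tells them apart on our instrument.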